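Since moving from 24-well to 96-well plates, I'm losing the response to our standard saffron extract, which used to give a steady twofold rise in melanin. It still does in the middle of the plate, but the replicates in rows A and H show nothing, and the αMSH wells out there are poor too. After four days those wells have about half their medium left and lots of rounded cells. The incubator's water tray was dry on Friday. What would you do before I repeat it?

This is edge evaporation, made worse by the dry tray. Losing half the medium roughly doubles its salt concentration, which explains the rounded cells and poor αMSH response. Your extract is fine, since it still works in the middle.

1. Clean the tray, refill it with warm sterile water and let the humidity recover overnight. Check the door seal and assign someone a twice-weekly top-up.
2. Fill all 36 outer wells, including columns 1 and 12, with 200 to 300 µL of sterile PBS, and use only the inner 60.
3. Use 200 µL of medium per well, and replace it with fresh treatment medium at 48 hours if your protocol allows.
4. Leave freshly seeded plates at room temperature for 20 minutes so the cells settle evenly, then incubate them unstacked, away from the door.
5. Spread vehicle, αMSH and extract replicates across the plate so position can't mimic a treatment effect.

You can go straight to the repeat. At harvest, compare volumes in rows B and G with the centre, aiming for less than about 10% loss. If they still dry out, use a breathable sealing membrane or put the plate in a vented box with damp sterile tissue. Exclude the outer wells from the last run, and confirm any results that relied on controls placed there.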